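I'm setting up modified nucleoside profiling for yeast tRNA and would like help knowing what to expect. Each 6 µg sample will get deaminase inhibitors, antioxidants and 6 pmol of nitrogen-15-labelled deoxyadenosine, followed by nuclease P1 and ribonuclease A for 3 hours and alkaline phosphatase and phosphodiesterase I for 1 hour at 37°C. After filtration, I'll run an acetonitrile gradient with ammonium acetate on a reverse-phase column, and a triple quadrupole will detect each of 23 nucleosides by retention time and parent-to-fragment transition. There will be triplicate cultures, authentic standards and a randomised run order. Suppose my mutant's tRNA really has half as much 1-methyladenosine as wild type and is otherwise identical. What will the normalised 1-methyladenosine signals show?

I expect the signal to track the amount of 1-methyladenosine released, so I need to ask whether anything would affect the two strains unequally or make the response nonlinear.

My first thought is the Dimroth rearrangement, which converts 1-methyladenosine to N6-methyladenosine under alkaline conditions. Some could occur during digestion at 37°C if the buffer is mildly alkaline. However, the reaction is first order in the nucleoside, so identically treated samples lose the same fraction. Even if both lost a fifth, I would be comparing 0.4 with 0.8, which is still one half. Distorting that ratio would take substantially different pH or waiting times between strains, which is unlikely with parallel digests and a randomised run order. It could produce a small N6-methyladenosine signal that also falls in the mutant, but that isomer separates chromatographically and the authentic standards will identify it.

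Next I consider the internal standard. Labelled deoxyadenosine elutes later than the polar, positively charged 1-methyladenosine, so it won't correct for ion suppression specific to that early peak. But these digests have the same buffer, enzymes and tRNA load, and are otherwise identical in composition, so suppression and filter losses should be nearly equal. Detector saturation could compress the difference for such an abundant modification, but only if the injection exceeds the linear range, which a dilution of the standard will readily show.

So I expect the mutant's normalised 1-methyladenosine signal to be about half that of wild type, a ratio near 0.5 or a log2 change near minus one, with the other genuine modifications essentially unchanged. The extra unmodified adenosine will be too small a share of the total to stand out. The plan supports that relative comparison as it stands.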